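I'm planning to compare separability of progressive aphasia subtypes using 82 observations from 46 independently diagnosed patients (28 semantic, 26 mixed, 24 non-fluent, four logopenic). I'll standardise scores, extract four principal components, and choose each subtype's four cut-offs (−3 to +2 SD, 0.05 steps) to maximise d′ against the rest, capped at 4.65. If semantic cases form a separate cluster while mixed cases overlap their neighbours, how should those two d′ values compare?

The value of d′ is the z-transformed hit rate minus the z-transformed false-alarm rate, and the cap of 4.65 corresponds to 99% hits with 1% false alarms. A group reaches it only if the cut-offs capture essentially all its members and exclude essentially everyone else.

The main concern is the size of the search. With 101 positions on each of four components, there are about 100 million combinations, chosen and scored on the same data. However, many select identical cases, and all are simple boundaries parallel to the axes, which cannot pick out scattered individuals. As a rough estimate, an arbitrary group of 26 to 28 observations might reach a d′ of 1 to 2, helped by the treatment of perfect rates. To erase the contrast, chance would have to separate an overlapping group almost perfectly from more than 50 other observations, which is very unlikely. The semantic and mixed groups are also nearly equal in size, so they have similar scope for overfitting. The four logopenic observations are far more vulnerable, but their d′ is not part of this comparison.

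Repeat visits reduce the effective sample towards 46 and add some optimism. They do not remove overlap, though, since a neighbouring patient lying among the mixed cases still forces either misses or false alarms. Shuffling diagnoses by patient and repeating the full search would show the chance baseline.

The semantic d′ should therefore be clearly higher, at or near 4.65 if its cluster is bounded along the component axes. The mixed d′ should be lower but still positive, plausibly around 1.5 to 3 depending on the overlap. For illustration, 85% hits with 20% false alarms gives about 1.9. That ordering would support semantic cases being more separable, although both values describe the best fit to this sample and would probably be lower in new patients.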